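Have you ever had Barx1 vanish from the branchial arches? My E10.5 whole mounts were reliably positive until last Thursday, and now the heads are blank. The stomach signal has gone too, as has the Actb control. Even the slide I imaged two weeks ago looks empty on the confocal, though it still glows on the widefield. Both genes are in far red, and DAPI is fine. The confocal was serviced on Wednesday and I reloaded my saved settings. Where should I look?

Look at the confocal's far-red light path first. Your old slide still glows on the widefield, so the dye is there, and the failure began right after the service. Barx1 and Actb vanished together because they share that channel.

Use that slide to check these in order:

- Your saved settings may no longer match the hardware configuration. Build a fresh Alexa 647 track with the 633 or 640 nm laser, a matching dichroic and detection at about 650 to 720 nm. If that works, save it as your new template.
- The red laser may be off, shuttered or misaligned. Scan with the transmitted light detector using only that line. No image, when another line gives one, points to the laser or its delivery.
- The detector or pinhole may be at fault. If red light reaches the sample, try another detector and open the pinhole fully. Signal that appears only with it wide open suggests misalignment.

If a fresh track fails, ask the facility manager to call the engineer back, and send images of the same slide from before and after the service.

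Don't restain or order probes. Keep the embryos dark at 4°C, where they should last for weeks, and use the widefield or another confocal meanwhile. Retake your controls after the fix, because laser output may have changed.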